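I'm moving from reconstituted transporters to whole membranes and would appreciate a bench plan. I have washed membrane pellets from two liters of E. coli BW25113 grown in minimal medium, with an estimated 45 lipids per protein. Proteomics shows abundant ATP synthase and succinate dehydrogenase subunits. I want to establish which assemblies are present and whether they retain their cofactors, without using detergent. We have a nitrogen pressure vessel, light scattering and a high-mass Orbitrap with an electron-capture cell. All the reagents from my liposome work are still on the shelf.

The most important change is to put 5% (v/v) plain glycerol in the final sample, even though you are used to removing it.

Your liposomes may have carried up to 1,000 lipids per protein, which justified agents such as 3-nitrobenzyl alcohol. At 45, mild supercharging should be enough to free complexes in the source. Your new difficulty is that protein-packed vesicles aggregate, while each fragmentation spectrum requires a spray that survives about 2,000 microscans. Glycerol provides modest supercharging and stabilizes the membranes for that long acquisition.

1. Homogenize the pellets in 500 mM ammonium acetate. Hold them under nitrogen at about 750 psi for 20 minutes on ice, then release the pressure to form vesicles. This avoids the hot spots of sonication.
2. Check by light scattering, and adjust the pressure until diameters are uniformly 100–200 nm.
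3. Wash on a 100 kDa filter. Bring the sample to about 300 μg/mL protein in 500 mM ammonium acetate with 5% glycerol, and prepare a matching portion without glycerol.
4. Spray at 1.2–1.5 kV through a platinum wire in uncoated 4–5 μm emitters. Reproduce the tip size and placement, since charging depends on the starting droplet diameter.
5. Collect surveys near −160 V desolvation and 300 °C, with about 5 V in the collision cell.
6. Run both portions identically. Look for additional resolved complexes without collision-cell activation and a signal that outlasts the acquisition. Judge any concentration change the same way.
7. Isolate each complex and identify it by electron capture combined with collisional fragmentation. Separately eject subunits, confirm that masses and charges sum to the precursor, and look for the expected cofactors.

Do keep step 6, because 5% is not an established optimum and glycerol has not been shown to outperform stronger agents directly. Also expect a bias toward abundant complexes with large exposed domains. A deeply embedded transporter could be plentiful and still go unseen.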